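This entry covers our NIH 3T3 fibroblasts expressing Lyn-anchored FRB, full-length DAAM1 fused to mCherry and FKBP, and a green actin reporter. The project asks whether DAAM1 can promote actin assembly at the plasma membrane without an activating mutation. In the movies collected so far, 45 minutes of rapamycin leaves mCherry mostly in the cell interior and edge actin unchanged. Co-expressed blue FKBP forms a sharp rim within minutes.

Such movies arise when actin holds DAAM1 away from the anchor, leaving its activity there untested.

1. Record a baseline, then add 500 nM latrunculin A with 1 µM rapamycin to free DAAM1 for capture.
2. Image every minute for about 15–20 minutes, because short-lived actin foci and membrane mCherry together signal washout time.
3. Wash three times within three minutes in warm medium containing 1 µM rapamycin, so actin recovers while DAAM1 stays anchored.
4. Image immediately, since regrowth starts within minutes, and compare with cells pulsed and washed without rapamycin.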